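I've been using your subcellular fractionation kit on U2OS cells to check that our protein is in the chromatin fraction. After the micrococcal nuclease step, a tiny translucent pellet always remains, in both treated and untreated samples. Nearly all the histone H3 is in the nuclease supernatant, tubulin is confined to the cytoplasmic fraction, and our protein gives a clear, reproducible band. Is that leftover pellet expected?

Yes, a tiny translucent pellet is expected. Micrococcal nuclease releases chromatin as soluble nucleosomes, leaving behind nuclear lamina, intermediate filaments and other insoluble material. With nearly all the H3 in the supernatant, your digestion has worked, and the tubulin shows that cytoplasmic carryover is low. Your protein's reproducible band in that fraction supports chromatin association, so carry on as you are, leaving a few microliters above the pellet when you collect the supernatant to avoid disturbing it.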